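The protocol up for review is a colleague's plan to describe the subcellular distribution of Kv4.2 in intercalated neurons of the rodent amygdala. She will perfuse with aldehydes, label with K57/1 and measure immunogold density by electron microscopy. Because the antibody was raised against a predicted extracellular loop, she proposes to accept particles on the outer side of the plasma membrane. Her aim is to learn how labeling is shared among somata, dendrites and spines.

The acceptance rule needs changing. In these neurons, after aldehyde fixation, K57/1 labels the cytoplasmic side. Peroxidase product lies within the cells, silver-enhanced gold follows the inner side of extrasynaptic membranes, and replica gold sits on the protoplasmic face (P-face). Her rule would reject the very labeling she wants to measure. I suggest the following procedure.

1. Fix tissue for pre-embedding work with 4% formaldehyde, 0.05% glutaraldehyde and 15% of a saturated picric acid solution. Cryoprotect the sections and permeabilize them by freeze-thawing.

2. Run a pilot with K57/1 at 2.5 μg/ml. Treat Kv4.2 knockout sections identically, and label parallel wild-type sections with the antibody against C-terminal residues 454–469 at 1.6 μg/ml.

3. Score the inner and outer sides separately on clearly cross-sectioned membranes, excluding nothing on the basis of side.

4. Judge specificity from the controls. This is the step that matters most. Inner labeling that is absent from the knockout and shares the C-terminal antibody's pattern is specific and belongs in the count.

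5. Confirm the side using SDS-digested freeze-fracture replicas, whose weaknesses differ from those of sections. Fix this tissue with 1% formaldehyde and the same amount of picric acid, and inspect both faces. Expect P-face gold in wild-type tissue and neither face labeled in the knockout.

6. If a second antigen is added, treat K57/1 as a P-face label. Use matched complementary replicas if the other antibody labels the exoplasmic face.

Her report should describe the labeled side without redrawing the channel. The reason for the mismatch remains unresolved, and loss of signal in a knockout does not reveal which epitope the antibody binds.

With these changes the work should go ahead, using the validated inner-side gold per unit length of membrane to compare somata, dendrites and spines.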